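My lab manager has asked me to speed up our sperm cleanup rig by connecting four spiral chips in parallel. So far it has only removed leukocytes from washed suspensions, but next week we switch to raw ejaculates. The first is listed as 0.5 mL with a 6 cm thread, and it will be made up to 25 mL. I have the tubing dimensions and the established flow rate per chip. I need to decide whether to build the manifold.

What matters most is whether the bigger rig leaves enough liquid for repeated passes. With a specimen this sticky, dilution won't reproduce washed-cell behavior. Sperm will take their usual outer path, but the bulk of the leukocyte-sized particles may join them. I must spend a pass or two conditioning the fluid before further passes clean it. The suspected cause, still unproven, is surviving gel that occupies the inner wall.

So I need room for four rounds at our established flow, always reloading the outer collection and throwing away the inner. My 25 mL will shrink to roughly 12.5, 6, 3, and 1.6 mL. If the manifold pushes dead volume above that last figure, I lose a late round, which is exactly where purification happens. In that case I'll keep the single chip.

I'll measure dead volume first, then rehearse with fluorescent 10-µm beads, counting them and the sperm each round and watching for the beads to move back inward. Persistent failure would call for prewashing or more buffer. Channel designs may differ, so I'll check stained leukocytes too.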